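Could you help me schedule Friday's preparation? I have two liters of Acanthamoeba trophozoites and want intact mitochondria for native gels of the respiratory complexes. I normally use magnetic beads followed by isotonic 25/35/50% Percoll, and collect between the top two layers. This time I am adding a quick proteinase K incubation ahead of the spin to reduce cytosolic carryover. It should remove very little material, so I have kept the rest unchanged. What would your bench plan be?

Collect the 35%/50% interface this time, and keep your usual fraction until you have assayed both. Although digestion removes little protein, it probably severs links to light membrane debris, allowing intact mitochondria to drop a step. The beads do not decide which interface they reach.

Start by washing away inhibitors and setting aside an untreated portion for a second gradient. Digest the remainder at room temperature for 10 minutes, using a dose titrated to cleave surface proteins while sparing the intermembrane space. Move it to ice, add PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet for 6 minutes at 12,000 g and resuspend gently.

Run both gradients in swinging buckets at 4 °C for an hour at about 42,000 g. Pierce the wall to take roughly 2 mL per interface, dilute each with 12 mL of isotonic buffer, and pellet for 10 minutes at 15,000 g.

Your strain may behave differently, so compare mitochondrial and contaminant markers with the untreated tube, and check protease protection before loading your gels.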